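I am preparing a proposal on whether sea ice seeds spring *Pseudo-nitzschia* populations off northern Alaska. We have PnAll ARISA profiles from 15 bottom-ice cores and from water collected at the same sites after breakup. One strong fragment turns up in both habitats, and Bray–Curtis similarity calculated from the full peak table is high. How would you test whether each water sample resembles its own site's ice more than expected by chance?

Find out what that shared fragment is first. PnAll amplifies *Fragilariopsis oceanica* as well as *Pseudo-nitzschia*, and this diatom is common in both ice and cold seawater. Its product is an ordinary-looking peak at 190 bp. Your habitats could therefore look alike without sharing any *Pseudo-nitzschia*.

Correct your sizes against sequenced products at 1 bp resolution, and sequence the shared fragment along with the other common ones. Build a new table containing only confirmed *Pseudo-nitzschia*, combining the 150 and 151 bp genotypes of *P. seriata*. Divide each entry by its sample's target total. List *F. oceanica* and unidentified fragments separately, since the latter may also come from other genera. A core without targets has no defined composition, so report it as a nondetection and leave it out of the matrix.

Now recompute Bray–Curtis and compare mean within-site similarity with values obtained by shuffling the ice samples among sites. Repeat with unidentified fragments included, sequencing any that change the answer. Matching target communities would be consistent with seeding, although they would not prove it.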